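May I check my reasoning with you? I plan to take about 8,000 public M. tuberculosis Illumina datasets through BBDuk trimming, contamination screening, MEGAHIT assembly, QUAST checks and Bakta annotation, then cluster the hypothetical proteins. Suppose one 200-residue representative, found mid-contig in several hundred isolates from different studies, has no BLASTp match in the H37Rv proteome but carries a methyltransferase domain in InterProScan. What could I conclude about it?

I would first ask whether the assembler could have invented this sequence. MEGAHIT was built for metagenomes, so it retains low-coverage material, and it relies on repeats being short enough to resolve. M. tuberculosis mostly suits it, apart from IS6110 copies and GC-rich PE/PPE regions. Errors there usually give broken contigs or mangled known genes. Creating the same 600 bases, encoding a recognisable domain, mid-contig in hundreds of isolates is very unlikely. Contamination is also unlikely after screening and across studies, provided the flanks are M. tuberculosis sequence at similar depth.

The more relevant limit is that BLASTp searches only annotated proteins. H37Rv has lost regions that other strains retain, but it could also carry this sequence as a pseudogene or unannotated reading frame. A tBLASTn search of its genome, with a comparison of the flanks, would distinguish these cases.

You could conclude that this is very probably a real gene encoding a putative methyltransferase, with no detectable counterpart in the annotated H37Rv proteome. Its activity and substrate would remain unknown, and it may already be described in other strains. Check its lineage distribution too, since several hundred carriers could represent one clade.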